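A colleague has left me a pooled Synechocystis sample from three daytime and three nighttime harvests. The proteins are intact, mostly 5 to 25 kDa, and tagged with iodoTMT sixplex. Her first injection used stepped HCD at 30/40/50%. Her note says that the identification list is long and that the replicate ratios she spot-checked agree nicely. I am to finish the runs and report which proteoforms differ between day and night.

Her spot checks only cover proteoforms that had ratios. First I'll count how many cysteine-containing identifications have all six channels. I suspect about a quarter, since collisions mild enough to sequence whole proteins leave most reporters attached.

If so, the remaining injections get paired scans, with CID at 25% to name each precursor and HCD at 80% to release its reporters. The list should shrink by about 30%, while completeness climbs toward 60% and the usable count nearly doubles. Those are rough expectations from limited evidence, so I'll recount after one injection and project the total as identifications × cysteine fraction × completeness.

I'll use 2 m/z isolation and stepped FAIMS voltages. Afterward I'll combine reporters across all scans matching in deconvolved mass within 10 ppm and 30 seconds. Only proteoforms with cysteine and six measured channels will enter the day versus night comparison. My report will state that count, so nobody reads an unquantified proteoform as an unchanged one.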